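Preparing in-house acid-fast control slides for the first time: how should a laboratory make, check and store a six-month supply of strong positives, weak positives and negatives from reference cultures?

Make one batch from inactivated, well-dispersed suspensions, and check it before use. M. tuberculosis H37Ra is a representative positive if you have suitable containment. Otherwise use M. gordonae, since rapid growers decolourise too easily. E. coli makes a good negative.

Working in a safety cabinet, vortex growth with glass beads in saline containing 0.05% Tween 80, let it settle for 15 to 30 minutes, and adjust the upper layer to McFarland 1. Inactivate by a validated method. Make tenfold dilutions in about 0.5% albumin, and stain trial smears. Choose one giving 3+ (over 10 bacilli per oil field) and one giving 1+ (10 to 99 per 100 fields). Inactivated negative sputum is a better diluent if you want a realistic background.

Spread 10 µL over a marked 1 cm circle, remixing frequently, then dry and heat-fix. Albumin holds poorly with heat alone, so if trial smears wash off, follow with UV-C to make it stick: 10 minutes in a crosslinker (about 3.5 mW/cm²) or at least 4 hours under a closed cabinet's germicidal lamp. UV can weaken acid-fastness and is unproven for sparse smears, so recheck colour and grades before making the batch. Prepare negatives first to prevent carryover. Daily staining on weekdays needs about 130 of each, so make 160.

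Have two readers examine at least six of each type from across the batch. Accept it if positives match their intended grades and negatives show no acid-fast bacilli.

Store unstained in closed boxes with desiccant, cool and dark, labelled with lot and a six-month expiry. Review the weak positives monthly, as they reveal deterioration first, and overlap each new lot with the old.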